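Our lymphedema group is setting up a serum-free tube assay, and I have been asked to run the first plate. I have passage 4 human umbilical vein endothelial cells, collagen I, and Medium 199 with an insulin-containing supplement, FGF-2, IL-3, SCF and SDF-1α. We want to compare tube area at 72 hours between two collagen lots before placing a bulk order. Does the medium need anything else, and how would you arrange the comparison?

Feed both collagen lots from one batch of the five-factor medium you already have. It needs no additions for this job.

That medium falls short with human dermal lymphatic endothelial cells, which mostly form cords that seem to disassemble in serum-free gels. Those cells call for forskolin, IBMX, SB239063 and tubacin from the outset. Yours come from umbilical vein, so they are blood endothelial cells, whose tubes the five factors support.

Bring each lot to 2.5 mg/mL, mix in cells from a single harvest at 2 million/mL, and let the gels set for 30 minutes. Add your supplemented Medium 199 with FGF-2 at 50 ng/mL and IL-3, SCF and SDF-1α at 40 ng/mL apiece. Intersperse replicate wells of the two lots across the plate, refresh the medium on day two, and fix on day three.

Measure tube area at the same preset locations in every well, with the lot labels hidden. Check CD31-stained confocal sections for open lumens, and repeat with a fresh cell preparation before you order.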